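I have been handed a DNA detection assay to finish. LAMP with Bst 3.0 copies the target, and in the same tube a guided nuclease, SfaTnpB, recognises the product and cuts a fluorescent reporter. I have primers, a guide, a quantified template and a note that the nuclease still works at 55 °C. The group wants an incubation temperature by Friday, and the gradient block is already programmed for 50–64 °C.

What does this tube need? Each activated nuclease cuts many reporters, so product too scarce for a gel can still glow brightly. I should give up yield to keep the nuclease working. That programmed gradient is probably centred about 10 °C too high, and 55 °C is only a ceiling, since the full mixture can fail where the enzyme alone works.

I'll run complete reactions from 42 to 54 °C in two-degree steps, using about 1,000 copies, and rank them by fluorescence above matched blanks. Gels would pull me hotter.

Primers and polymerase may also hinder cleavage, so I'll add them, separately and together, to nuclease given fixed, heat-inactivated amplicon. If they inhibit, I'll try one-third primers and about 30% less polymerase and other LAMP reagents.

Then I'll repeat the cooler settings on template dilutions, keeping whichever reliably detects the least with clean blanks. I expect 46–48 °C, but that guidance rests on one enzyme pair. Cooler reactions may misprime, so I'll check extracts and close non-targets against qPCR.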